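What do a biofilm and a coated nanoparticle have in common?

In a Pseudomonas biofilm, RNA bound to external DNA fibres is almost invisible to complementary fluorescent probes. It appears once an enzyme has cut away some of the DNA that was keeping the probes out.

On a nanoparticle, a ligand that reaches no higher than the dense polymer around it captures protein poorly, probably through burial. Shortening the surrounding polymer improves capture. In both, clearing the neighbourhood raises binding to an unchanged supply of target.

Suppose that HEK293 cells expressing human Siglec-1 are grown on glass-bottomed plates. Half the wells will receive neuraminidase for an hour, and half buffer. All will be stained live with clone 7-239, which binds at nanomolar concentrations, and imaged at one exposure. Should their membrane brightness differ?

Here too, one group loses material from around the target, which can admit more probe.

| Case | Target | Cover | Relief |
|---|---|---|---|
| Biofilm | RNA | DNA | Partial digestion |
| Particle | Ligand | Probably polymer | Shorter coat |
| Cell | Siglec-1 | The cell's sialic acids | Neuraminidase |

Treated wells will probably be brighter, mimicking increased expression, though HEK293 cells need their own test.

In mouse lymphoid cells, desialylation raises 7-239 staining by exposing existing Siglec-1. Clone 7D2 shifts little despite also blocking ligand binding, a difference that no analogy predicts. Stain separate wells with 7D2, subtract background, and calculate treated over untreated brightness for each clone. If only 7-239 rises appreciably, conclude that access increased while abundance stayed similar.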